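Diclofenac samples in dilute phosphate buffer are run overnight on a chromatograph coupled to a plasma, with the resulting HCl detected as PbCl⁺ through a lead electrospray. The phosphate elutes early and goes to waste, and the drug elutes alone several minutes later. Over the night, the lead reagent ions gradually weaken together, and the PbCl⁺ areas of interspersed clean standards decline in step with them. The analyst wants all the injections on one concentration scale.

Divide each blank-corrected PbCl⁺ area by the reagent ion intensity just before the peak, and calibrate that ratio as usual.

To see why, write the area as A = gC(kR + k′R′). Here g is instrument throughput, C is chlorine concentration, R is the original reagent population, R′ is the population converted by matrix acids, and k and k′ are their reactivities. The measured reagent intensity is I = gR, so A/I = C(k + k′R′/R).

The second term causes trouble when phosphorus enters the plasma with the analyte. Lead is chloride-selective, in line with its aqueous formation constants, and the resulting PbH₂PO₄⁺ probably remains reactive toward HCl. The fall in I then overstates chlorine signal loss around threefold, and the ratio reads high.

Here the phosphate goes to waste, so R′ is effectively zero and A/I = kC. Drift in either throughput or reagent supply cancels, which agrees with the clean standards falling in step with the reagent ions. Obtain k from the standards, calculate C = A/(kI), and confirm that the normalized check standards stay constant.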